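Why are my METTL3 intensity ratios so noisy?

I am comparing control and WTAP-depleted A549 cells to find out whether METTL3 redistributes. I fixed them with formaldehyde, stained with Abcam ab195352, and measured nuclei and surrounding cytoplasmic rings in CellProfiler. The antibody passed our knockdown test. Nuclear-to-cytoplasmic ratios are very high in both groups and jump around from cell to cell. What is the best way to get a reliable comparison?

Most people would first lengthen the exposure, widen the rings or adjust background subtraction. Those changes will not solve this, because ab195352 barely stains cytoplasmic METTL3. Your denominator is probably close to zero, which makes the ratios large and unstable, and it can stay there even when protein leaves the nucleus. Passing a knockdown test shows that the signal you see is specific, but says nothing about protein you cannot see.

The important change is to restain with Proteintech 15073-1-AP, which stains nuclei comparably and also detects the cytoplasmic pool.

1. Try several dilutions on normal and METTL3-depleted A549 cells. Keep the one that distinguishes them best in both compartments, since nonspecific haze can pass for cytoplasmic protein.
2. Make a sample that should have cytoplasmic METTL3. A 24-hour treatment with 5 mM aspirin plus 3 mM nicotinamide can do this in breast cancer cells, but confirm it by fractionation in your line.
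3. Fractionate sister cultures from every condition. Run whole-cell, nuclear and cytoplasmic lysates, probing for METTL3 and purity markers. Your current antibody detects both pools on these denaturing blots.
4. If you can, express tagged METTL3 in depleted cells and verify that the tag and the new antibody report the same movement after your formaldehyde fixation.
5. Once the positive sample stains properly, rerun CellProfiler. Compute (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) per cell, and export the two compartments separately too.

Expect the blots and images to change in the same direction without matching numerically. A stronger band in clean cytoplasmic fractions alongside flat ring intensities means you should still suspect the stain.

This antibody difference is documented by only one laboratory, so validate your own lot. Nobody has established whether another fixative or antigen retrieval rescues ab195352. If it is your only option, answer the question with the fraction blots.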